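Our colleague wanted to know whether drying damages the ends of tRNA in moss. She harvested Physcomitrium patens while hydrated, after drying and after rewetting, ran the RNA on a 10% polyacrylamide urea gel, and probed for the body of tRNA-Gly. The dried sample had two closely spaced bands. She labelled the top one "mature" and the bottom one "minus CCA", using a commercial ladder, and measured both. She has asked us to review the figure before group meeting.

Test which band carries a complete 3′ end before keeping either label. Deacylate the dried sample, then ligate an adapter with a splint that requires CCA, using hydrated RNA as a positive control. Only the intact species should shift.

A ladder cannot settle this, because nearby tRNA bands need not run in order of length. In starved Trypanosoma brucei, tailless tRNA-Thr sits above intact tRNA on 8% polyacrylamide with 7 M urea, despite being three nucleotides shorter. That does not establish the order for moss tRNA-Gly on a 10% gel. Her labels may be right, but she has to find out.

She should also check whether mild alkali merges the bands, indicating charging, and whether leader or trailer probes detect a precursor. She should sequence all three conditions and look for tailless reads that track the candidate band through drying and rewetting. Transcripts with and without CCA offer only supporting evidence, as they are unmodified.

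If the ends, reads and timing agree, she can report trimmed / (trimmed + intact), excluding any halves.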